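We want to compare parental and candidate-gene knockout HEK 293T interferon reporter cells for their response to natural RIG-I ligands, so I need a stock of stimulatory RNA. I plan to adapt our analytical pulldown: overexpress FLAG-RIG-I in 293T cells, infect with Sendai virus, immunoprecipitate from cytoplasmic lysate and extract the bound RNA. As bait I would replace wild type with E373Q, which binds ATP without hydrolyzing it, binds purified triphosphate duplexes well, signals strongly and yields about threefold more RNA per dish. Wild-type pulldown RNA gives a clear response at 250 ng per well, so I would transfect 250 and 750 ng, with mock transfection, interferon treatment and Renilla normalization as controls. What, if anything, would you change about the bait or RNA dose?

Threefold more RNA is attractive, but what would the extra RNA be? E373Q binds triphosphate duplexes well, so I would expect it to capture Sendai ligands. That test uses purified RNA, though, and in a cell the bait has to choose among a vast excess of host molecules. RIG-I makes that choice partly through ATP hydrolysis, which helps it release RNA lacking the right end. A mutant that binds ATP without hydrolyzing it should stay on host duplexes, including abundant structured ribosomal RNA. Its strong signaling is no reassurance, because holding on to self RNA can produce that too.

Then you extract the RNA, and the mutant protein is gone. Your reporter cells have ordinary RIG-I, which should largely ignore those host passengers. So the extra yield could well be mass with little activity. If viral ligand recovery is unchanged, 250 ng of mutant material is worth about 80 ng of your present preparation, and 750 ng only gets you back to the response you already have. It could be worse if host RNA competes for the bait.

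Could you just transfect more? That would use up the yield advantage while adding RNA and transfection reagent. It would also make a knockout phenotype harder to assign to viral ligand sensing, since your candidate might affect the handling of host RNA. Mock transfection, interferon and Renilla would not reveal that, because none reports what is in the stock.

The mutant pool's composition is unmeasured, but there is good reason to expect dilution, and you already know that wild-type material works at your lower dose. I would keep wild-type RIG-I as the bait, grow more dishes to make one pooled stock, and transfect both lines at the planned 250 and 750 ng.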